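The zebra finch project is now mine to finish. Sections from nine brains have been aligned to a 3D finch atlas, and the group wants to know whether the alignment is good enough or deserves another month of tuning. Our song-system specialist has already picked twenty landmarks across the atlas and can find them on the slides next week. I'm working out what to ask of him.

Normally I'd map his marks into the atlas and measure how far they miss, but that charges his mistakes to the software. His share could be much the larger, and I'd spend a month tuning against a number that can barely move. Marking twice would leave his habitual mistakes hidden.

I need slices whose true mapping, G, I know. I'll cut the atlas digitally at our angle and spacing, add recorded rotations, shifts and realistic warps, and change the contrast. Our unchanged pipeline then gives an estimate, T. He'll mark the unregistered slices blind, choosing sections himself, along with several real brains.

For atlas landmark a, true slice position s and his click h, I'll report his error |G(h) − a|, the software's |T(s) − G(s)| and the combination |T(h) − a|, all in micrometres.

If real distances resemble his error, his marks probably can't show any gain from tuning. If they're far larger, I'll inspect overlays. I won't subtract one from the other, and I'll remember that untorn slices of the atlas itself flatter the software.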